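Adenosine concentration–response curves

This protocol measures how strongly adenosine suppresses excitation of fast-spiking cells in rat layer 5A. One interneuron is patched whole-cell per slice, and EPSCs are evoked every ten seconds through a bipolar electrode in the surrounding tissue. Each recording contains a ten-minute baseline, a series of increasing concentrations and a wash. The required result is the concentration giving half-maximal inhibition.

Inputs to these interneurons can nearly double over 20–30 minutes when the presynaptic pyramidal cell is dialysed by a whole-cell pipette. Here stimulation is extracellular and no presynaptic cell is opened, so the standard procedure applies.

1. Use the ten-minute baseline after routine checks of response and access stability, because there is no presynaptic dialysis to wait out.
2. Divide each concentration's steady response by the baseline mean, so that cells can be compared.
3. Fit a Hill curve to obtain the half-maximal concentration.
4. Confirm recovery during the wash to exclude deterioration.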